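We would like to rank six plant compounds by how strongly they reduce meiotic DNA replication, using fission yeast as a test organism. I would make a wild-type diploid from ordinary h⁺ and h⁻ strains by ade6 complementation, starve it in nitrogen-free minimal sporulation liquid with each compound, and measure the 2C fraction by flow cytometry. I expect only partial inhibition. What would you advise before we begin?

Change the test strain. Starved ade6 diploids can include cells that mate or do not express both mating types, with mat1 instability the likely reason. Nonmeiotic cells look inhibited and fused pairs look replicated, which might distort your ranking.

Cross nonswitching H1Δ17 P and M parents, each with its own antibiotic marker linked to mat1, on malt extract. Next day, select on yeast extract containing both antibiotics. A compound could itself prevent meiotic entry, so check treated cultures by microscopy too. Rank the compounds in these double-resistant diploids, using time courses against a solvent control.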